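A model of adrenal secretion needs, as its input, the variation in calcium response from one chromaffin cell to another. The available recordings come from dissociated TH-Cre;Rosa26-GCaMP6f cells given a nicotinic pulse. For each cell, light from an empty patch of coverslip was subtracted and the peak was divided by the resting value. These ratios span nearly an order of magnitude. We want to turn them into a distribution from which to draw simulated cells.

Begin with the sources of light. A resting cell's region contains background B, cellular autofluorescence A and indicator fluorescence G. An empty patch contains only B, so subtraction leaves F0 = G + A.

Stimulation multiplies the indicator's light by R. If A stays constant, the peak is F = RG + A. Dividing gives:

F/F0 = (RG + A)/(G + A) = 1 + (R − 1) × G/(G + A).

Expression sets the scale of G, and it drops out only when G is much larger than A. GCaMP6f emits little at rest, and TH-Cre can leave some cells with very little of it, even from Rosa26. For illustration, take R = 14 and let the indicator supply one thirteenth of the baseline. The observed ratio is 2, which is sevenfold too small. Since the whole rise is multiplied by a constant, time to peak and half-width are unchanged. A model fitted to all the ratios would mistake this labeling variation for calcium variation.

The procedure follows from these relations.

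1. Plot the ratios against F0 at identical settings. Weak expression predicts ratios that climb with brightness and then level off.
2. Check the time courses, noise and bleaching. Dim, noisy, bleaching cells with normal timing fit the prediction. Bright cells with low ratios suggest elevated resting calcium, while differences at equal brightness or in timing deserve physiological tests.
3. Estimate A from reporter-negative cells, and stain for GFP and tyrosine hydroxylase. Ionomycin offers no escape, because F0/Fmax also contains A.
4. Divide cells by baseline brightness and list each group's count, amplitudes and kinetics. Fit the model's distribution to cells well above A, stating how many were left out.

The algebra is exact under its assumptions, but autofluorescence has not been established as the cause, which makes step 3 necessary. If too few bright cells remain, consider recording from Sox10-Cre cultures, which label more uniformly, after checking coverage in several animals.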